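Five minutes at 95 °C is a common way to stop an enzyme digest of raw grass. It can also remove much of the antibody signal for some dissolved wall polysaccharides, probably because they precipitate with attached proteins. When all the controls are heated too, the loss passes unnoticed.

An ice bucket can be equally deceptive. Mouse fat kept cold before calorimetry produces less basal heat than fresh tissue, even once rewarmed. The mechanism is unknown, and brown fat still reaches its normal output when stimulated, so it appears healthy.

These cases share a pattern: a step regarded as housekeeping selectively lowers the very thing being measured.

**Worked case**

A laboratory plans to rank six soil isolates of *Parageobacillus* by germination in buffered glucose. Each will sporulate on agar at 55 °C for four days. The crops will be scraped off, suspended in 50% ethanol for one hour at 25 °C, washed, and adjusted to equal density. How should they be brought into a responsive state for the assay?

The housekeeping step on offer is heat activation at 100 °C for 30 minutes. Sugar-triggered germination corresponds to the lost antibody signal or basal heat, and normal-looking spores supply the false reassurance. Treating all six isolates alike would give no protection, since all could be ranked as nonresponders.

The remedy differs from merely keeping material fresh, because untreated, water-washed spores do not respond. It rests on a particular fact about *Geobacillus* and *Parageobacillus*: ethanol and heat each activate spores, but ethanol followed by heat reduces four-hour germination to 5% or less.

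The laboratory should follow the ethanol with four water washes and omit heat activation. Because these isolates are new, it should first split three independent crops of each into untreated, ethanol-only, heat-only and ethanol-then-heat portions. Each is incubated at 55 °C with and without 100 mM glucose, and 100–150 spores are scored at zero and four hours. The ranking should then use one activation throughout.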